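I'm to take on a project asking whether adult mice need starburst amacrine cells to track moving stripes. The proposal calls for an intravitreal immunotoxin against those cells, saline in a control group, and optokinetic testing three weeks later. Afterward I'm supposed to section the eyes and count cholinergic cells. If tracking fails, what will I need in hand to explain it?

A cholinergic count will tell me only whether I hit the target. In developing ferret retina, a starburst immunotoxin takes out horizontal cells just as severely, even though its antibody stains selectively and most ganglion cells persist. Adult mice and a different conjugate lie outside that evidence, so I shouldn't assume either the same damage or a selective lesion.

I'm cutting sections anyway, which makes a full-depth survey cheap. Alongside ChAT, Brn3a and recoverin, I'll run calbindin and calretinin. In mouse, calbindin is the one that marks horizontal cells, and I'll pick them out at the outermost edge of the inner nuclear layer. I'll count matched fields on both sides of the optic nerve head in four to six sections per retina and record thickness.

Should several classes fall, the counts won't say which loss impaired tracking, and I'll call it general circuit disruption. I'll order the extra antibodies now and reword the aim as the effect of immunotoxin treatment on optokinetic tracking.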